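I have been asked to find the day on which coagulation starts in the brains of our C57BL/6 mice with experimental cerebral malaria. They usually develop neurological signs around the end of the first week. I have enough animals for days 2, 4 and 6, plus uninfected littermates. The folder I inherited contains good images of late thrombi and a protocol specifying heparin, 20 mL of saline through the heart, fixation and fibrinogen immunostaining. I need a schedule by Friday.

Ordinarily I would perfuse and stain at each time, but that preserves only what is firmly stuck. The earliest coagula in this model move and dissolve, so I would probably rinse away my answer and place onset days late.

I need to look while blood is still circulating, with no heparin. I will give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before each session, and label plasma with 2% Evans blue at 4 mL/kg intraperitoneally. After thinning the skull, with pauses and irrigation, I will take two-photon stacks at four to six sites and record for 15–45 minutes. The littermates get the same procedure.

Aggregates should stand out brightly against dim flowing fibrinogen. I will tally moving and stationary ones separately for each mouse, noting dark segments without flow too. If day 2 is positive, I must go earlier.

Since washout has not been directly demonstrated, I will then perfuse and stain the same brains. My report will distinguish first coagula in superficial cortex from first perfusion-resistant deposits.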